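A reference assembly that lists no Y chromosome can still hold megabases of male-only sequence under another chromosome's name. In the tree shrew assembly TS_3.0, the block labelled X at about 4.54–6.14 Mb has DNA reads in males and none in females. The likely reason is misassembled Y sequence. The first 3.1 Mb of chromosome 26 appears to behave similarly.

It is therefore unsafe to assume that a locus labelled X must be either X-specific, with twice as many copies in females, or pseudoautosomal, shared by X and Y with equal copies in both sexes. Females may lack it entirely. A copy-number assay specific to that sequence would then give a female-to-male ratio of zero instead of two or one, and expressed Y genes would pass for male-biased X genes. Chromosome averages hide the problem, because the X as a whole still has about twice the depth in females.

Assign linkage from local read depth before trusting coordinates or pseudoautosomal boundaries borrowed from another species. Existing bisulfite reads from three animals per sex at 12–18-fold coverage can serve. Compare female and male DNA depth in windows across your loci, normalising each animal to its autosomes and keeping zero-coverage sites, since requiring coverage in both sexes discards the signal. Female-to-male ratios near two fit X-specific sequence, ratios near one fit autosomal or pseudoautosomal sequence, and ratios below about 0.3 mark candidate Y.

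Do not demand zero female coverage, because mismapped X or repeat reads can give true Y sequence appreciable female depth. The 0.3 cutoff works on scaffolds with ordinary genome sequencing and is a starting point for windows or bisulfite reads. Even this cutoff misses roughly a quarter to a third of known Y fragments in fruit flies and humans, and young, little-diverged sex chromosomes can show nearly equal depth in both sexes, so a higher ratio does not exclude Y. Confirm candidates by male-specific PCR, remembering that primers may also amplify a similar X copy. Exclude misplaced blocks and their genes from X and autosomal comparisons.

Misplaced Y sequence occurs in other assemblies too, and depth-based assignment works in mammals and insects, but how common misplacement is isn't established. An assembly built only from XX females has no Y to misplace, so its labels are safe from this particular error. For an assembly built from a male or an animal of unknown sex, treat chromosome labels as provisional, and plan every assay or comparison between sexes with absence from females as an explicit third possibility.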